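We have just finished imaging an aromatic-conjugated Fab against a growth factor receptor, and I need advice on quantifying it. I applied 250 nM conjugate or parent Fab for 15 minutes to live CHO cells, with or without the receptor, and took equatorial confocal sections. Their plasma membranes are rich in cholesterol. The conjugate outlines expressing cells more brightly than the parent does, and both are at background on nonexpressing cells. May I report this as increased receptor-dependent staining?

You may. Epitope-independent sticking of aromatic conjugates is a concern on bare, cholesterol-rich synthetic vesicles, where PEG-lipid is added to stand in for the cell's carbohydrate coat. You imaged living cells, which have their own coat, and your receptor-negative controls are clean.

Proceed with ordinary quantification. Measure background-subtracted outline intensity under identical settings, correct for each Fab's dye-to-protein ratio, and compare cells with similar receptor expression across independent experiments. Present the negative cells alongside, and describe the increase as staining at 250 nM, since one concentration does not establish affinity.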